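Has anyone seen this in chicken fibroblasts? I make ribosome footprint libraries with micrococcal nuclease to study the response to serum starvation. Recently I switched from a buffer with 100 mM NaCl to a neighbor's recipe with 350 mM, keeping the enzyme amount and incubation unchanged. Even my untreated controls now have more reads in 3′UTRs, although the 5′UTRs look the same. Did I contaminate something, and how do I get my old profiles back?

Footprints from 3′UTRs are salt-tolerant, yet micrococcal nuclease destroys them more easily than those from coding regions. Their abundance therefore depends on your digestion conditions, and salt is one of those conditions. You might expect 350 mM to knock off non-translating material, but it typically leaves more of this signal than 100 mM does, possibly because the enzyme works more slowly. Little change in 5′UTRs fits that picture, so you need not assume contamination.

Going back to 100 mM should help, as should a stronger digest. Check first, since experience across labs is inconsistent. Take one control lysate, adjust portions to each NaCl concentration, and give each a series of nuclease doses. For every tube, record the gradient trace, fragment lengths, 18S rRNA fraction and the percentage of mRNA reads in 3′UTRs. That percentage should drop with dose. If equally digested samples agree across buffers, altered enzyme activity probably explains your jump.

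See whether the new recipe changed the detergent too, because Triton X-100 in place of NP-40 and deoxycholate can raise the signal. Afterward, process starved and control cells under identical conditions.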